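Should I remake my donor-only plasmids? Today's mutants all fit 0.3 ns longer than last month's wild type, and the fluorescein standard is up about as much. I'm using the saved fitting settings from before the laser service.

No, keep the plasmids. Fluorescein moved too, which points to the measurement. Most likely the service changed the pulse timing or shape, so your saved instrument response function (IRF) and shift no longer match. Today's data can probably be rescued by refitting.

- Record a new IRF at today's settings, using fluorescein quenched with saturated potassium iodide, or second harmonic signal from urea crystals for two-photon excitation. Overlaying the old and new raw fluorescein decays is a quick check, since a displaced rising edge with an unchanged tail slope indicates a timing shift.
- Load the new IRF, redetermine the shift and fit window, and confirm that the repetition rate in the software matches the laser.
- Refit the standard first. Fluorescein at about 1 µM in 0.1 M NaOH should give close to 4.0 ns with flat residuals. Then refit the mutants, leaving last month's data with their original IRF.

If the standard still reads long, make it fresh, since concentrated fluorescein reads long through reabsorption. If that fails, ask the engineer to check the sync signal and time calibration.

Include a wild-type donor-only dish in your next session to confirm that it matches the mutants, and save the new settings with the date. Anyone else using a template from before the service will need to update it too.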